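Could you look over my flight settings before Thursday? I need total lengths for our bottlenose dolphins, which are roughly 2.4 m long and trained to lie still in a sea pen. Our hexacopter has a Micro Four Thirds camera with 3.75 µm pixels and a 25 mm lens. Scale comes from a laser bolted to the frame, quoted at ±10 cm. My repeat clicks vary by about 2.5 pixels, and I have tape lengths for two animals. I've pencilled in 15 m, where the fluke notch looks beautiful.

Change the starting height to 45 m. Your lengths should be roughly two to three times more precise, with similar average accuracy. Tilt and poor returns from water can make a 10 cm laser behave like a 35 cm one. At 15 m that puts over 2% error into length, while your clicking contributes only about 0.2%.

On Thursday, photograph the taped animals in repeated, separate hovers at 15, 30, 40 and 50 m, if permitted. Calibrate the lens, correct the ranges for tilt and smooth out false readings. Find the mean relative error and its standard deviation, CV, at each height H.

Then fit CV² = (s/H)² + (kpH/(fL))² + c², using your marking error k = 2.5, pixel pitch p = 0.00000375 m, focal length f = 0.025 m and length L = 2.4 m. This estimates effective height error s and the constant scatter c. Work near √(Lfs/(kp)), which is 47 m if s is 0.35 m.

That value of s rests on little evidence, so prefer your fitted one. Finally, recheck bias, spread and notch visibility on another flight.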